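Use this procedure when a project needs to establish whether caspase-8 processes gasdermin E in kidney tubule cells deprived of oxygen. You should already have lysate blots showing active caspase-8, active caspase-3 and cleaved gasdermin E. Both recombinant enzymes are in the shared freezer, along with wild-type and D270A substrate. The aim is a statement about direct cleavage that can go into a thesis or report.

1. Begin with MES/HEPES caspase buffer at pH 7.4, 7.0 and 6.5, adjusted at 37 °C. Standard buffer alone can mislead, because caspase-8 cleaves gasdermin E feebly there and markedly better at 6.5.
2. Incubate 2 µM substrate with 100 nM caspase-8 in each, sampling at 0, 30 and 120 minutes. Include enzyme-free tubes to detect contaminating proteases.
3. Add inhibitor and D270A controls at pH 6.5. Losing the fragment in both confirms caspase cleavage at Asp270.
4. At both extremes, run caspase-8 on a known substrate and caspase-3 on gasdermin E, since a general pH effect would show there too.
5. Compare fractions cleaved on a single gel to avoid differences between blots.
6. Measure cytosolic pH during oxygen deprivation and match your assay to it, because cleavage in acid matters only if the cells become acidic.
7. Knock down the two caspases separately. They share the cleavage site, and caspase-8 appears to bypass caspase-3 after acidification.
8. Report the pH with every conclusion. The acid effect is not widely confirmed, so your own controls must support it in kidney cells.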